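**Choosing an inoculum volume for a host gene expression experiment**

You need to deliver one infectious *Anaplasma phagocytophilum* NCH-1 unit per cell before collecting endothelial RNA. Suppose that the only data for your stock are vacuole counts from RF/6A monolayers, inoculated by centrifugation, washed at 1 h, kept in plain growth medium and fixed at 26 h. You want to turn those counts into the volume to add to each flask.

The detail that matters is the 26 h spent in plain medium. Progeny begin leaving vacuoles at about 18 h, so those monolayers have lost primary vacuoles and picked up small secondary ones. Expect a count about fourfold below that of a culture with release blocked. A volume based on it would give your flasks several times the intended dose.

Multiplying by four is not a sound repair, as the gap probably shifts with the time of fixation. Titer another aliquot instead.

1. Infect RF/6A wells as before, using 100 µL of each twofold dilution in duplicate.
2. **Add chloramphenicol to 105 µM (34 µg/mL) at 16 h**, and leave it in place.
3. Fix at 24 to 26 h, and count vacuoles stained by both DAPI and P44 antiserum at dilutions where the counts halve stepwise.
4. Calculate units/mL as mean count per field × (well area ÷ field area) × fold dilution ÷ 0.1 mL.

Divide the number of cells per flask by this new titer, and add that many milliliters of stock.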